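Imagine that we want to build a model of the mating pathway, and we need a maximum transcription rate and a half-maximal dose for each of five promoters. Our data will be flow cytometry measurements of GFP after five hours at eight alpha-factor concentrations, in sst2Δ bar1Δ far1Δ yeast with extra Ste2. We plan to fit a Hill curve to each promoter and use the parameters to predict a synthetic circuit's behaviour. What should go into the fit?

If you feed in raw fluorescence, the model will credit every extra GFP molecule to promoter activation. Yet in these cells, even a constitutive promoter gives up to about four times the GFP after pheromone. That boost grows with dose, so it can distort the half-maximal point as well as the plateau, and your circuit predictions inherit both errors.

So we measure a matched constitutive reporter at all eight concentrations, with reporter-free cells for background at each. My bet is that the boost comes after transcription, from cells changing size and shape. If the control rises, then, my first try is to divide each cell's fluorescence by its side scatter and express that relative to untreated cells. Does the control's curve flatten to about one? If not, I'd have a go at dividing each raw fold change by the control's, dose by dose. In both cases I'm wagering that all the promoters get a similar lift.

Fit the raw curves if the control is flat. Otherwise, fit the corrected ones, and check the weak responders against mRNA before their parameters enter the model.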